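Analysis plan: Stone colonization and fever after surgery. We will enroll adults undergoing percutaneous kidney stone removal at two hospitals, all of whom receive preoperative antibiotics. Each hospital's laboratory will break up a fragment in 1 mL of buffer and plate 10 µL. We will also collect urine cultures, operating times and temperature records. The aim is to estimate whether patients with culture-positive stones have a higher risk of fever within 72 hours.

Both laboratories will bead-beat weighed fragments once, starting at 15 seconds and about 8,000 rpm and calibrating to the shortest run that produces slurry. A single colony represents 100 colony-forming units per mL, so brief hand grinding could place lightly colonized patients in the negative group and distort the risk ratio. It may miss around a quarter of positives, a provisional figure we will check with randomized, mass-matched fragments. We will identify all growth and check it against blanks and urine. Because the clinical meaning of sparse growth is unknown, we will also analyze those patients separately.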